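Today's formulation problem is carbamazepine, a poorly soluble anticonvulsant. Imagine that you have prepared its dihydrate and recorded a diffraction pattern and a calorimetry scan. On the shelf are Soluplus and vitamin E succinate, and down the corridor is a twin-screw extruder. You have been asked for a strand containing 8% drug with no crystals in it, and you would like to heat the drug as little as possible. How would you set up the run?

An exotherm following dehydration on that scan suggests that the drug passes through a disordered state and then crystallizes again. Water leaves at about 40–80 °C, and order returns near 85–90 °C. Send all three powders down a warming barrel together, and that opportunity can pass before the Soluplus flows.

So have the melt waiting for the drug. Knead 70:30 Soluplus and vitamin E succinate at 140 °C upstream, then cool it, holding the barrel at about 60 °C from the drug port onward. Measure the melt itself, because it can run hotter. Deliver fully hydrated drug from its own feeder, directly ahead of a 90° kneading block. Without prompt mixing, even a small dose can recrystallize.

The feed rate is dry throughput times drug fraction, divided by one minus the water fraction. For 6 g/min and 13.2% water, that comes to 0.55 g/min.

Experience here is narrow, so process anhydrous drug identically and compare the strands under polarized light. If you see crystals, strengthen the mixing or lower the loading first.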